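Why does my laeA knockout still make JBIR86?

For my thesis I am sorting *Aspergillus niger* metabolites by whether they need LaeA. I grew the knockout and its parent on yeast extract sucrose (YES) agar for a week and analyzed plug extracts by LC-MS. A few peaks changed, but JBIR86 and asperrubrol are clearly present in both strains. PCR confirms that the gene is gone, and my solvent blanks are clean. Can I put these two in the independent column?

Repeat the comparison on Czapek yeast autolysate (CYA) agar before you classify either compound. Both of them, along with atromentin, require LaeA on CYA but are made without it on YES. Your result is therefore what a correct knockout can be expected to give. The richer medium may turn the pathways on by another route, although the mechanism is unknown. YES is attractive because it gives so many peaks, but your question needs a medium on which the parent makes the compound and still relies on LaeA to do it.

Plate both strains on CYA and YES side by side, leave them for seven days in a dark incubator at 25 °C, and extract three plugs per plate identically. This also checks the effect in your background, which matters because it has been established in only one lineage.

If the knockout loses a peak only on CYA, write "requires LaeA on CYA, dispensable on YES." If neither strain makes it, that medium has not tested it. Confirm losses by complementation, and check pH, since impaired acidification could contribute.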